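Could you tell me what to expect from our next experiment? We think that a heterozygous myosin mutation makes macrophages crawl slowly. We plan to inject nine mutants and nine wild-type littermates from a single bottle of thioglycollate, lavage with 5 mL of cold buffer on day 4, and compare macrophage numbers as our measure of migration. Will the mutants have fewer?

Most people would worry about variation between thioglycollate batches, but your single bottle takes care of that. My concern is that you will count the occupants of a space that has a way out. Any such count reflects leaving as much as entering, and misleads when the groups leave at different rates.

Microbiologists meet this when counting bacteria inside macrophages. A strain that often escapes alive dies in the surrounding antibiotic, and so looks as though the macrophages killed it efficiently.

Your cells' exit also goes unrecorded. If the mutation halves both influx and the rate at which each cell leaves, steady numbers won't change, and you could abandon a correct hypothesis.

So don't rely on seeing fewer. A day-4 count can be perfectly normal despite a migration defect, plausibly through that cancellation, though nobody knows how often. Expand to four arms, giving each genotype either intraperitoneal lipopolysaccharide (1.25 µg in 250 µL), to drive cells out, or PBS on day 4. Lavage after four hours and divide treated by PBS counts. If wild-type numbers clearly drop and you are right, mutants should retain a larger fraction. Run a transwell assay on macrophages unexposed to lipopolysaccharide however the counts turn out, comparing basal and attractant-driven migration separately.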